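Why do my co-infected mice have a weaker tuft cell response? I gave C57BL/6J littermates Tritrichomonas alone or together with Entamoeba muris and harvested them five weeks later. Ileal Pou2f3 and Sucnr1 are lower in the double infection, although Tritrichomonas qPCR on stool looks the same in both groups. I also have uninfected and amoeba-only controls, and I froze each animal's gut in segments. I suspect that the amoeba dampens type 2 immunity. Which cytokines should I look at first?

Quantify Tritrichomonas in your frozen cecal contents before ordering cytokine assays. Cecal burden can fall while stool copies hold steady, and it is the cecal value that tracks ileal tuft transcripts. Stool may mostly reflect shedding.

1. Extract DNA from about 150 mg of contents per mouse, controls included, bead-beating before and after five minutes at 95°C.
2. Run ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Standard copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, since genome content varies between life stages.
3. Plot each transcript against cecal and stool copies separately.
4. Fit expression against cecal burden, group and sex.

If both groups share one line, with co-infected mice lower along it, write that the weaker response was associated with lower cecal burden. A gap at comparable burdens would justify your cytokine work.

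Don't substitute ileal contents, where qPCR is unreliable, or cecal succinate, which can stay high despite a weaker response. The evidence is limited and correlational, so suppression remains possible.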